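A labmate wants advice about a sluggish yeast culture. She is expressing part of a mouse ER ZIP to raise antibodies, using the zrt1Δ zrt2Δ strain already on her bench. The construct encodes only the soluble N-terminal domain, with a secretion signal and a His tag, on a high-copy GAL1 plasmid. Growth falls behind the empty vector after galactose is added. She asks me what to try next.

She should reduce expression, using a low-copy plasmid or a shorter induction, and compare growth and soluble protein yield. With a complete ER or Golgi ZIP, I would suspect that zinc released into the cytosol was slowing even this uptake mutant, and I'd first look for rescue by the cell-permeable chelator TPEN. Her fragment has none of the membrane-spanning helices, though, so it cannot carry zinc out of the ER. Ordinary expression or folding burden is the sensible reading, and I'll tell her to optimize as she would for any secreted protein.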